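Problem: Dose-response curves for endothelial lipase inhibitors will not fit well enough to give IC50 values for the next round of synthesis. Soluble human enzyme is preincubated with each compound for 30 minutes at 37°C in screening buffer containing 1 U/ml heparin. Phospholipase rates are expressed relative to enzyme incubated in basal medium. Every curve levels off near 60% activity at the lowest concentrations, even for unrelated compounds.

Likely cause: The reference wells lack heparin. At this dose and temperature, heparin can reduce the enzyme's half-life from about 25 minutes to about 15, leaving test wells near 60% of the reference without any inhibition. Forcing the curve's top to 100% then exaggerates potency.

Remedy: Repeat the plate with vehicle wells that match the compound wells in buffer, incubation time and total heparin, counting any carried over from harvest. Keep the enzyme cold beforehand and read linear, blank-subtracted rates at room temperature. Calculate inhibition as 1 − (compound rate / matched vehicle rate), then refit the IC50 values before choosing what to synthesize. Scaling to time zero is no substitute, since the gap grows during preincubation.

Confirmation: The size of this effect is not widely established, so follow compound-free enzyme with and without heparin for an hour. Also spike heparin into an untreated aliquot immediately before reading. An instant fall points to interference with the assay, whereas gradual separation points to inactivation. If neither appears, examine the solvent and other buffer differences.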